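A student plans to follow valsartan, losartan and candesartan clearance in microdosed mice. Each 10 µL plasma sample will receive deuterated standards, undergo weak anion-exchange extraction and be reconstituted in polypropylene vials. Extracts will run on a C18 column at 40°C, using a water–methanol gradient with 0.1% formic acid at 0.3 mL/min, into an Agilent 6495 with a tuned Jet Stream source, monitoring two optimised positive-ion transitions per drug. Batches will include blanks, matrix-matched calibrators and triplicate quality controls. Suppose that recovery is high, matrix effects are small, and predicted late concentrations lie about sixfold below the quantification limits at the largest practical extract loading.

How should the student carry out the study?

A sixfold shortfall would remove the late points that define the terminal slope, making clearance depend heavily on extrapolation. I therefore want to find where signal is being lost. The sorbent or polypropylene could retain these drugs, but recovery is high. Plasma components could suppress ionisation, but matrix effects are small. Deuterated standards can contribute unlabelled drug, although blanks containing the standards would reveal that. Loading, source settings and transitions have little left to give.

That leaves the mobile phase. Formic acid is there to control retention and supply protons, but it also sets the conductivity and ion chemistry of the droplets, and it does not necessarily give the best response. In acidified methanol, trace sodium can divert sartans, particularly valsartan, into adducts that the chosen transitions miss. A matrix-effect test would not expose this loss, because the neat standards run in the same solvent.

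Dilute ammonium fluoride can reduce sodium adduction and raise the response of some small molecules severalfold, even in positive mode. It has side effects of its own: the higher pH will ionise these acidic drugs and may shorten retention, while mixing it with acid produces hydrofluoric acid. Still, it is a cheaper option than converting to microflow. Larger blood samples would strain serial sampling in mice, and a higher dose could defeat the purpose of microdosing.

I would replace the formic acid with roughly 0.2–0.5 mM ammonium fluoride, using an acid-free flushed system, compatible plastic reservoirs and separate waste. Then, before dosing any mice, I would revalidate the method in 10 µL plasma samples spiked at and below the predicted late concentrations, proceeding only for drugs that pass. I am confident that the unchanged method risks losing the terminal phase, and moderately confident that fluoride will help, but unsure that it will deliver sixfold for all three drugs.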